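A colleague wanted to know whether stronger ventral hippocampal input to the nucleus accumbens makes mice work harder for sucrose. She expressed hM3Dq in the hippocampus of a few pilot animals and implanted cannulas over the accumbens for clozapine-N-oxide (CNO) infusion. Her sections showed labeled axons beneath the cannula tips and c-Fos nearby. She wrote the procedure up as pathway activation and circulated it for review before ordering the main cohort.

The word "activation" is still unsupported, because neither stain measures release. Although hM3Dq excites cell bodies, it can suppress transmission when engaged on terminals. At rat ventromedial prefrontal inputs to the basolateral amygdala, the provisional expectation is a loss of about a third. Evidence is thin and laboratories disagree, so she must check her own synapse.

She should co-express channelrhodopsin and hM3Dq, prepare channelrhodopsin-only controls, and wait about six weeks. In accumbens slices lacking hippocampal cell bodies, she should record submaximal excitatory currents near 100 pA at −70 mV in picrotoxin, giving two light pulses 50 ms apart every 30 seconds. After five stable minutes, she should apply 10 μM CNO, average the final five minutes, and run a two-sided test on 100 × (CNO − baseline)/baseline. A smaller first current with a higher second-to-first ratio suggests reduced release. Controls should show neither change.

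The cohort can proceed as an activation experiment only if transmission rises. Otherwise, she could validate optogenetic terminal stimulation instead.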